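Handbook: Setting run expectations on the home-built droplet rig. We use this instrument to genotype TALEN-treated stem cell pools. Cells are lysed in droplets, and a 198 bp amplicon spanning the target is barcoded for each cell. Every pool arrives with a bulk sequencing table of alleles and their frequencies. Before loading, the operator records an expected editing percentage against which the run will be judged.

1. Mark deletions exceeding about 40 bp in the bulk table. Short droplet amplicons can under-report these alleles although both primers still bind.
2. Add up only the remaining indels and record that expectation, because the marked alleles may go uncalled. A pool with 35% small indels and 20% long deletions is entered as 35%, although its true editing is nearer 55%.
3. Compare bulk and droplet indel sizes from one pool, since this precaution rests on sparse evidence from another instrument. Use the full bulk figure once the amplicon demonstrably recovers long deletions.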